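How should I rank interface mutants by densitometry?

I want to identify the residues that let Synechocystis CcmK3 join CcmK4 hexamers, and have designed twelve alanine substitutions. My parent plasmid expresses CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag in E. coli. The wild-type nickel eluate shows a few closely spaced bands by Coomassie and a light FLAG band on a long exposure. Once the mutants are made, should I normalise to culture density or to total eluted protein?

Best answer: Those closely spaced bands, from a C-terminally tagged CcmK4, are the warning. CcmK4 tagged there gives multiple bands that suggest proteolysis, and its recovery drops when CcmK3 is co-expressed. You also have both tags at the same end, which can weaken the partner signal considerably. With wild type already near background, mild and severe mutants will look alike under either normalisation.

Rebuild the parent before making any substitutions.

1. Put His on the N-terminus of CcmK4 and keep FLAG on the C-terminus of CcmK3. Exchanging the two tags at those positions also detects association, but yields less protein.
2. Give each gene its own T7 promoter and terminator. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
3. In parallel, express your old parent and a positive control carrying both His-tagged and FLAG-tagged CcmK4. The size of the tag effect has not been established, so this comparison tells you how much range you gain.
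4. Purify on nickel, stain and blot. Expect mostly CcmK4 on the gel and a clear FLAG band weaker than the control. The monomers are similar in mass, so you may see no doublet.
5. Make the mutants in the new parent, and include wild type and the control on each blot.
6. Check bait recovery for every mutant, then compare unsaturated FLAG signals at matched amounts of intact bait. An aggregating partner can deplete the bait, and an eluate without bait cannot be scored as lost binding.

If you extend this to another paralog or species, do not assume that the same layout wins. Express each subunit alone with a tag at either end, retaining even the insoluble ones. Then co-express all four position combinations against the bait-with-bait control, and choose the parent with abundant, intact bait and the strongest partner signal.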